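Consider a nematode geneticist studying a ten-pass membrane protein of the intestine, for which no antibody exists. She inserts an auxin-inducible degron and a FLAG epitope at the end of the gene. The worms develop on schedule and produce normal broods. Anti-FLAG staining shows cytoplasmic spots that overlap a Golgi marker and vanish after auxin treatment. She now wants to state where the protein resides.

She first needs a second knock-in carrying FLAG alone at that site. A degron can strand most of a multipass protein along the secretory route, even where small tags are tolerated, while a little correctly delivered protein may keep the animals healthy. Stain both strains together, without auxin, against organelle markers, and provisionally take the location from the FLAG-only worms. How often such strains disagree is unknown. A misplaced fusion can still serve for depletion if untreated worms are normal, degradation is efficient, a degron-free copy rescues, and RNA interference confirms the phenotype.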